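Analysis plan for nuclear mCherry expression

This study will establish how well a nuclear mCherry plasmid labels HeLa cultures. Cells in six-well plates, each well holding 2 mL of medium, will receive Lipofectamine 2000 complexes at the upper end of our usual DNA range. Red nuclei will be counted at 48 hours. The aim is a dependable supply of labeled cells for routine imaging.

The customary analysis would divide red nuclei by all nuclei in a washed field. That ratio ignores detached cells, and plasmid lipofection can cost a sensitive line more than half its population by this time point. Because caspase-dependent apoptosis causes much of the death, the design will both limit the loss and account for it.

Production wells will receive the pan-caspase inhibitor Q-VD-OPh at 100 µM, supplied as 4 µL of 50 mM DMSO stock, 20 minutes before transfection. Replacement medium will be supplemented equally. Controls will comprise transfected wells containing 0.2% DMSO and wells left untransfected.

The primary outcome will be live red cells per well. After imaging, supernatant and detached monolayer will be analyzed together, and the total count will be multiplied by the proportion excluding dye and by the red proportion of those cells.

The microscopy percentage will be secondary. Inhibition can approximately triple it in HeLa, but an increase will not be taken as proof of greater uptake. Supply estimates will be based on wells protected for all 48 hours.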